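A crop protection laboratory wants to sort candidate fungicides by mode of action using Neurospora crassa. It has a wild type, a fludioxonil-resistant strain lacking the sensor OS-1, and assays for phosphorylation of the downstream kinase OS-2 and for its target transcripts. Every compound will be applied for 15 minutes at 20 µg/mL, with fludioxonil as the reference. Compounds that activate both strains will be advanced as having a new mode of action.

**Question 1. Will this rule advance the right compounds?**

It may not. A mutant that resists growth inhibition can still signal when a large excess of drug reaches the pathway another way. At one fixed concentration, the most potent compounds are in the greatest excess, so they could be labeled new despite acting through OS-1. Even fludioxonil could be misclassified.

**Question 2. How should the doses and the sorting rule be set?**

For each compound, estimate the IC90, which inhibits wild-type growth by 90%, and calculate relative dose = concentration ÷ IC90. If an IC90 were 0.2 µg/mL, the planned treatment would have a relative dose of 100. Agar values give only a starting point for liquid assays.

Treat both strains with vehicle and relative doses near 1, 10 and 100. For fludioxonil, anticipate little mutant response at 1 and 10, and a partial response at 100. Classify each compound at the lowest doses that clearly activate wild type, reporting the range over which OS-1 is needed. This change matters most to the shortlist. The multiples are thinly supported guides, so establish the range locally and recheck it after changing culture age, medium or timing.

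**Question 3. What else is needed before trusting a classification?**

Read both phosphorylation and transcripts against each strain's vehicle control and against untreated wild type, because deletion may shift one baseline without shifting the other. Where the mutant is flat, use osmotic shock to test whether its pathway can respond at all.

Where it responds only at the highest dose, test strains lacking the downstream response regulator or OS-2 at that dose. If induction vanishes in both, the bypass probably joins at or above the regulator, though its mechanism remains unknown. Finally, measure every strain's growth independently, since losing transcript induction does not necessarily make a strain resistant.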